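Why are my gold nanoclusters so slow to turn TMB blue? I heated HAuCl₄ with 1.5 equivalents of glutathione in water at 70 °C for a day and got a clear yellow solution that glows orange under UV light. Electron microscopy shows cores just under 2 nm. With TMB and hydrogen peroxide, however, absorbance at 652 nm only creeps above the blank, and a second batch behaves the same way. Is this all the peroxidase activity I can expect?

Most people borrow the recipe for luminescent clusters, as you have, but it grows them at about pH 2 and gives a weak catalyst. Growing them near pH 10 should make them roughly 30 times faster. Size and ligand content barely change, so your characterization would not warn you.

Combine 14.72 mL water with 2.00 mL fresh 20 mM HAuCl₄, and quickly add 3.00 mL of 20 mM reduced glutathione. **Before heating, add 280 µL of 1 M NaOH and check that the pH is about 10.** Stir at 500 rpm and 70 °C for 24 hours. Exchange into phosphate-buffered saline three times on 10 kDa filters, then filter at 0.22 µm.

Keep the TMB reaction acidic, because activity drops at neutral pH. Compare old and new clusters at equal gold concentration, at about pH 3 with 1 M peroxide, using initial slopes at 652 nm minus a cluster-free blank. Ignore how brightly they glow.

The evidence is limited, so if your gain is small, recheck the synthesis pH and try several NaOH doses.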